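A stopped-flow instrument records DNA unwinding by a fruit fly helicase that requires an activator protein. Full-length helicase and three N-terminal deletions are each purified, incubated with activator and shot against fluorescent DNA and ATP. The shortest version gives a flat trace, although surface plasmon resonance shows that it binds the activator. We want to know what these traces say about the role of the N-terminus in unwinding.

The telling detail is that every helicase was made before it met its activator. With saturating activator, the initial rate is v = E × f × k, where E is total enzyme, f is the fraction in working condition and k is the rate per working molecule. At equal E, therefore:

v(deletion)/v(full) = [f(deletion)/f(full)] × [k(deletion)/k(full)].

A flat trace can come from either factor. If the activator covers an aggregation-prone surface, intact helicase may recover from being made alone while a deletion cannot. The full-length control says nothing about f(deletion), and binding does not establish it, because inactive protein can bind.

To protect f, supply the activator during synthesis. Co-express it with each construct, including full length, capture through a C-terminal helicase tag and remove aggregates by gel filtration. Quantify both proteins, add activator until the rate plateaus, and normalize to full length prepared the same way.

Restored unwinding shows that catalysis does not need the N-terminus. A soluble, unaggregated complex that stays inactive suggests a real requirement. The chaperone explanation is inferred from little evidence, so run both preparations together.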